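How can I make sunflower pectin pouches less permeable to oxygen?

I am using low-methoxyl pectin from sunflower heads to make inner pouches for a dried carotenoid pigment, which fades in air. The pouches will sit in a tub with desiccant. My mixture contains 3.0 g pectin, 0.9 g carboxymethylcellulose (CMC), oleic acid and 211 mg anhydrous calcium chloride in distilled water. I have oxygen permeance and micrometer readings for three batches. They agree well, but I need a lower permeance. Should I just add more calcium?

Keep your 1.9 mmol of calcium, since more can crack the film, and supply it as calcium propionate.

Calcium links pectin through ionized carboxyl groups, whose share is about 1/(1 + 10^(3.5 − pH)). The chloride salt pushes a blend like yours toward pH 3.5, making that share only a half. Acetate or propionate moves it to 4.4–4.8, making it around 90–95%. Better crosslinking is the probable, though unconfirmed, reason these salts improve the oxygen barrier.

1. Weigh 354 mg anhydrous calcium propionate, which also discourages mold. If you cannot get it, use 334 mg calcium acetate monohydrate. Reusing your old weight would shortchange the calcium.
2. Dissolve your pectin in 50 mL water at 80 °C, then add your usual oleic acid.
3. Dissolve the CMC separately in 25 mL at 70 °C, and blend the two at 75 °C.
4. Take up the salt in another 25 mL and trickle it in while stirring hard. Keep stirring at 75 °C for half an hour.
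5. Let it reach room temperature and look for a pH of 4.4–5.0. If it is still around 3.5, much of your pectin remains protonated.
6. Expect a liquid about one and a half to two times as viscous as before. If it will not pour evenly, use a blade set to about 1.2 mm. Give it 18 hours at 40 °C to dry.
7. Make fresh chloride films too, and measure several of each at the humidity inside your tub. Compare permeance multiplied by thickness.

Do that last step before committing any pigment, because other labs have had mixed outcomes and sunflower pectin may respond differently. The support comes from dry films plasticized with oleic acid, so glycerol or dampness could alter the benefit. Strength should stay similar, but do not count on a better carbon dioxide barrier. Keep the desiccant, as the pouches will still let water vapor through.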